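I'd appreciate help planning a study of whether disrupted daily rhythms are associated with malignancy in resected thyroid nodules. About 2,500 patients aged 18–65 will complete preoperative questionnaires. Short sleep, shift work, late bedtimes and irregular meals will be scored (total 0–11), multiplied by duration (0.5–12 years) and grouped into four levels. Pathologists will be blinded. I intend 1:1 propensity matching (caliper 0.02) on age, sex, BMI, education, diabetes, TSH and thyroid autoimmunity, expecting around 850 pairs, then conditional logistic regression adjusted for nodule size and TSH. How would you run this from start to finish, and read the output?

Age influences sleep habits and accumulated duration, but you match on it, and with about 850 pairs and a tight caliper, any remaining difference should be too small to drive the association.

Fix the scoring and cut-points beforehand, collect questionnaires before surgery, and obtain blinded diagnoses. Model malignancy on your seven covariates, match malignant to benign cases, and confirm standardized differences below 0.1, including for age. Then fit your adjusted conditional regression with the lowest level as reference, reporting three odds ratios, 95% confidence intervals and a trend test.

Rising odds ratios with intervals above 1 would support a graded association with malignancy among surgical patients, without establishing causation. Estimates near 1 with narrow intervals would argue against one.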